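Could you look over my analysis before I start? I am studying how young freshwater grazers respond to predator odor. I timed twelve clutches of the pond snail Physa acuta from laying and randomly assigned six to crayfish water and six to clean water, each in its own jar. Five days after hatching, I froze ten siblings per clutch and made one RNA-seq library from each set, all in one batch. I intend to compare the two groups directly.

In animals that molt, expression swings so strongly around each shedding that age-matched broods can differ more by molt phase than by treatment. That is why juvenile Daphnia need staging with kkv and nvd1. Your animals are snails, which enlarge their shells without molting, so there are no molt sub-stages to match.

Proceed with your direct comparison. Inspect library quality and the usual PCA, treat each clutch as one replicate, fit `~ treatment` in a negative binomial count model, and report effect sizes with false discovery rate correction.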